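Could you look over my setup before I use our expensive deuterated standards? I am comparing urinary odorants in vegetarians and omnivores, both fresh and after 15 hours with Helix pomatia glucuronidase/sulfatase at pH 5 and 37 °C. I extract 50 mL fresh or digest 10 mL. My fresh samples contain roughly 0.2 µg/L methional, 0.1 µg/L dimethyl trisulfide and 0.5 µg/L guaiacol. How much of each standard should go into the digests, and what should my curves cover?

People normally allow for a large release of guaiacol and assume the sulfur compounds will stay put, since neither has an obvious conjugation site. That would probably leave you with a tenth or less of the sulfur standards you need. Plan for all three to rise, and make a mixture just for the digests.

| Standard | Fresh level × volume × approximate rise | Spike |
|---|---|---|
| Methional | 0.2 ng/mL × 10 mL × 10 | 20 ng |
| Dimethyl trisulfide | 0.1 ng/mL × 10 mL × 15 | 15 ng |
| Guaiacol | 0.5 ng/mL × 10 mL × 600 | 3 µg |

Put it in between incubation and extraction, and have your curves cover analyte-to-standard ratios of 0.2 to 5.

The evidence behind these rises is slim, and diet could shift them. Measure them in a few people from each group, then tune your spikes toward a ratio of 1. Save some standard for reruns, because individuals differ enormously.

When you write up, call the additional sulfur compounds released or formed by treatment. We don't yet know what they come from.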